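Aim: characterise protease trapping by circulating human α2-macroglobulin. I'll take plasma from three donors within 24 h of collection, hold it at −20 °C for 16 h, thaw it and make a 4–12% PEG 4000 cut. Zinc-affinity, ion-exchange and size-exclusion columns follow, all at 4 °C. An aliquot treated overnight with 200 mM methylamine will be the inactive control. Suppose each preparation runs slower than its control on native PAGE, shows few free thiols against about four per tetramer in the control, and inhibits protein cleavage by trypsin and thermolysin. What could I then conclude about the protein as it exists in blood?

Native α2-macroglobulin has one buried thioester in each of its four subunits. Methylamine cleaves these, releasing one thiol apiece and collapsing the tetramer into a compact form that runs faster and no longer traps proteases. Bait-region cleavage by a protease triggers a similar collapse around the enzyme, blocking its access to large substrates.

Could the night at −20 °C have changed the protein? A single brief freeze in whole plasma, where abundant proteins cushion it, is mild treatment. More decisively, damage that mattered would show in these measurements. Broken thioesters would give free thiols before methylamine or fewer released by it, collapsed protein would run with the control, and denatured protein would inhibit poorly. Instead, the preparations are slow, have few thiols, yield the full four per tetramer on treatment and inhibit both enzymes. Freezing and purification cannot plausibly create intact thioesters and a working trap from inactive protein, so those features were present in the donors.

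I could conclude that α2-macroglobulin circulates in all three donors in the native, open form, with essentially four intact thioesters per tetramer, ready to inhibit both a serine protease and a metalloprotease, as expected of its trapping mechanism. The purified material is a sound model of that circulating inhibitor, although it does not measure the small, rapidly cleared fraction that has already reacted in blood.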